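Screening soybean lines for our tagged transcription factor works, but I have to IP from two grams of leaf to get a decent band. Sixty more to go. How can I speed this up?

I'd stop doing an IP on every line. Rank all sixty by RT-qPCR, then confirm protein in only the best eight to ten. Take 50 to 100 mg from young trifoliates at the same stage and time of day, bead-mill them, and use DNase-treated RNA with one primer in the tag so that the native gene doesn't contribute. Include several lines you've already scored by IP to check that RNA predicts protein well enough. Carry forward some moderate expressers too, since the highest can be multicopy lines that silence later.

If you need a protein result for every line, spend a day testing shortcuts on a strong line, a weak line and wild type. Start with the youngest, barely unfolded leaves, which have more nuclei per gram and less Rubisco. Alongside them, try the tissue and stage where a soybean expression atlas shows the native gene is most active. Some transcription factors are degraded in leaves yet accumulate in their normal tissue, though yours may not behave this way. Grind 100 mg of each frozen, heat it directly in about 300 µL of 2x SDS sample buffer, spin and load. This recovers chromatin-bound protein that mild IP buffers leave behind. Incubate the primary overnight and use a high-sensitivity ECL substrate. If either tissue gives a clear band, use it for all the lines, sampled at the same stage.

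If both are too faint, try a crude nuclear pellet. Grind 200 to 300 mg into cold sucrose buffer with magnesium and protease inhibitors, filter through Miracloth, add Triton X-100 to 0.5%, and spin at about 2,000 g for ten minutes. Wash until the pellet is pale, then heat in 50 µL of sample buffer, sonicating if it is viscous. This removes most of the Rubisco, so each lane holds far more nuclear protein, and a dozen samples take a couple of hours.

Should only the IP work, try 0.5 g of young leaf with 10 to 15 µL of magnetic anti-tag beads, bind for an hour, and load the entire eluate. In batches of twelve to sixteen, sixty lines take about a week.

Whichever route you take, freeze two grams of backup leaf per line at the first harvest, and put your weak positive on every blot so that you know when to trust a blank.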